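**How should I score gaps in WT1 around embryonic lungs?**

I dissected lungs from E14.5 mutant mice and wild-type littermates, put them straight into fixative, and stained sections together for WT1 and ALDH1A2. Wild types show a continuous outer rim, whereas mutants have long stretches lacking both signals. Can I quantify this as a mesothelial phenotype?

Dismissing those gaps as unreliable staining would discard a potentially real phenotype. WT1 and ALDH1A2, like KDR, can mislead in lungs cultured for about a week at an air-liquid interface, where even controls may lack the expected pattern. Yours went straight into fixative, and your wild types stain properly, so score as usual. With genotypes concealed, divide positive surface length by total intact surface length in matched sections, average per embryo, and compare groups. Report reduced mesothelial marker coverage, then inspect the gaps histologically to see whether surface cells remain.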